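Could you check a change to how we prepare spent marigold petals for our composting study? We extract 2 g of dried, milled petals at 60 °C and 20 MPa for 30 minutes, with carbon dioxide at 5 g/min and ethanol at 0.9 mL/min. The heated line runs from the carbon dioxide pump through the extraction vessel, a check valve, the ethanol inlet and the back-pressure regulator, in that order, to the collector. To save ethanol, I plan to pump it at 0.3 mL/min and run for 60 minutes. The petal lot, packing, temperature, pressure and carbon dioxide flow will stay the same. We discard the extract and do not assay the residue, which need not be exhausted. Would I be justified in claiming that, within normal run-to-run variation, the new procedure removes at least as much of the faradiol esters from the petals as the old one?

Cutting the ethanol flow to a third would matter a great deal if ethanol were helping to dissolve the esters out of the petals. A cosolvent can change solubility and release from plant tissue so much that doubling the time need not compensate, although findings are mixed on how much extra time recovers. But where does your ethanol meet the petals? It enters after the vessel, with a check valve preventing it from flowing back. In the line you describe, the petals see only carbon dioxide under either procedure, and the ethanol helps carry material already extracted through the regulator to the collector.

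That makes the comparison much simpler. The same petals, packed the same way, meet carbon dioxide at the same density and flow. Your first 30 minutes therefore reproduce the old extraction, with 150 g of carbon dioxide, and the next 30 supply another 150 g. Fresh solvent can remove more esters, or very little if the accessible ones are gone, but it cannot put any back. Since you claim only to remove at least as much, you need neither an exhausted residue nor an assay.

Could less ethanol affect the vessel indirectly? Waxy extract can deposit as the carbon dioxide expands, and a weaker rinse might leave more in the regulator or collection line. That material has already left the petals, and you discard it anyway, so poorer recovery costs you nothing. Deposits would matter only if they obstructed the line enough to disturb pressure or flow. You would see that in ordinary operation, and the disturbance would have to be severe to cancel an extra half hour of extraction.

So yes, you would be justified, and I would make the change with confidence. Ethanol use falls from 27 to 18 mL per run, at the price of twice the time and carbon dioxide. When you write it up, say that the ethanol enters downstream of the vessel, because that lets a reader see why the claim holds without a measurement.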